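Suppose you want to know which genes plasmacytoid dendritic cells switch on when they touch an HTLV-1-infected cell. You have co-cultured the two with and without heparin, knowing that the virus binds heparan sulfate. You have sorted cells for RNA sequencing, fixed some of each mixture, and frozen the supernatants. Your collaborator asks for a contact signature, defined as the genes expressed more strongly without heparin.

That signature could come out backwards. On an intact cell, the virus lies within a matrix where heparin seems unable to compete, and its charged chains may instead glue the cells together. Your supposed baseline may therefore have more contact and more interferon.

Support for this is still slim, so check before you sequence. Image the fixed mixtures, divide conjugates by conjugates plus single cells of both types, and assay interferon in the supernatants, comparing within donors. Then build your signature against cells separated by a 0.4 µm transwell, where you know contact is prevented.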